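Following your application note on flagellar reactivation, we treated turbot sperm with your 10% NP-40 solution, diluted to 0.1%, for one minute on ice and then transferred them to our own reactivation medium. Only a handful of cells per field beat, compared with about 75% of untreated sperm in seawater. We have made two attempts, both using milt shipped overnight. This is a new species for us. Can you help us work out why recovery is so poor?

The likeliest cause is overextraction, as 0.1% for a minute can be harsh on fish sperm. Your 75% motility makes shipping less likely. We suggest checking these in order:

1. Compare 0.01%, 0.02% and 0.04% NP-40 for 30 seconds, then dilute at least twentyfold to limit carryover. Choose the lowest that lets propidium iodide into nearly all cells.
2. Check your medium. A reasonable start is 150 mM potassium acetate, 20 mM Tris pH 8.2, 2 mM magnesium, 0.5 mM EGTA, 1 mM DTT and fresh 1 mM ATP.
3. Try adding 10 µM cAMP, or activating in seawater for a few seconds before extraction, in case the axonemes need priming.

Score immediately, since beating may fade quickly. If recovery stays low, try 0.04% Triton X-100 on freshly stripped milt. Also try an ATP series from 50 µM to 1 mM, especially if your medium is high in calcium. In zebrafish, more ATP speeds the beat but fewer sperm reactivate, though turbot may differ.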